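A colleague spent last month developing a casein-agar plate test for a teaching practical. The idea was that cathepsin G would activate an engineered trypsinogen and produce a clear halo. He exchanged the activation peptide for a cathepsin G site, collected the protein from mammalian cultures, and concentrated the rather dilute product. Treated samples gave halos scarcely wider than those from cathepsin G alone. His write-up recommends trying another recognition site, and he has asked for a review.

The halos do not yet justify abandoning this site. Clearing reports how much active protease reached the agar, so it cannot distinguish inefficient cleavage from a shortage of activatable precursor. The exchange removed trypsinogen's acidic propeptide, whose loss can depress secretion and leave only a fraction of the activity per milligram. Concentrating the sample does not change that fraction, and another site in the same scaffold could disappoint for the same reason.

He should put the complete native propeptide back between the signal peptide and the existing site. The site must end where mature trypsin begins, and any tag belongs at the C-terminus. He should then prepare both versions in parallel, note their yields, and compare equal masses over several activation times. Each plate needs trypsin standards, untreated precursor, and activator alone.

Improvement is not established for cathepsin G, so this comparison should decide the matter. If activity recovers, he should verify processing by immunoblot and N-terminal sequencing, and keep enterokinase out of the practical.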